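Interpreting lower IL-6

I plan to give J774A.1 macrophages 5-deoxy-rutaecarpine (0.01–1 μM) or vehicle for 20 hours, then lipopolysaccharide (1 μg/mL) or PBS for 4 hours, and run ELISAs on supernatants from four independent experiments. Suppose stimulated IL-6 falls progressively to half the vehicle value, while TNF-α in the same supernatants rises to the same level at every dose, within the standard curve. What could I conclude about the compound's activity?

Let's ask what differs between treated and vehicle wells besides IL-6 regulation. Cell number comes first, since 20 hours is enough for a compound to slow growth or kill macrophages, and an ELISA measures output per well. To explain our result, we would need roughly half as many productive cells at the top dose. But those cells also make the TNF-α, which should then fall too. The survivors would have to compensate almost exactly at every dose, and because TNF-α is within the standard curve, an assay ceiling isn't hiding a drop. That makes cell loss or a general secretion failure unlikely.

Next, our samples contain compound and our standards don't, so could it interfere with the IL-6 ELISA alone? We would need a small molecule at 1 μM or less to halve antibody capture in a protein-rich medium. It is washed away before colour development, so optical interference is also implausible. With solvent matched across doses, we have little reason to suspect the assay.

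We should also ask whether the two cytokines are equally sensitive reporters. TNF-α comes early and is probably driven near maximally by 1 μg/mL LPS, while IL-6 needs additional transcriptional steps and is still climbing at four hours. A modest upstream inhibition or a delay could therefore affect IL-6 much more. That is plausible, and it limits what we can say about mechanism, although the difference in secretion remains real.

So we can conclude that 5-deoxy-rutaecarpine pretreatment reduces LPS-induced IL-6 release dose-dependently, by about half at 1 μM, while sparing TNF-α under these conditions. This is selective modulation of the response and is unlikely to reflect general toxicity. It does not identify a target or establish broad TLR4 or NF-κB blockade. Measuring Il6 mRNA and a later time point would show whether the effect is at the transcript level and whether it persists.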